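A gene with no binding signal in two chromatin immunoprecipitation studies looks safely classed as an indirect target. Yet this method, which captures a protein with its bound DNA, can overlook sites near transcription starts, possibly through obstruction by initiation machinery. Both studies may simply have the same gap. Corroboration counts only where tests can fail separately.

**Worked case.**

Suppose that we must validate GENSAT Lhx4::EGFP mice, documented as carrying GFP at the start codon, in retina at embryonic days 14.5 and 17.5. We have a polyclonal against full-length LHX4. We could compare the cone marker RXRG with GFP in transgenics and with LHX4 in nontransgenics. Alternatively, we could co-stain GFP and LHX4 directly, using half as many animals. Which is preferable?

The direct route gathers both observations where one product could generate them, and observations tied together in that way agree whether right or wrong. The immunoprecipitations share a method, whereas these stains may share an antigen. Any ectopic green cell would then appear to be a correct one.

Choose the marker comparison. Despite its description, this line makes GFP fused to about 23 native amino acids, which a polyclonal can bind strongly. Confirm the junction by sequencing, look for cytoplasmic staining confined to transgenics, and test your antibody on other cells expressing the fusion. If it binds, direct overlap is no evidence of fidelity. At each age, calculate the fraction of GFP-positive cells carrying RXRG and the fraction of RXRG-positive cells carrying GFP. Repeat for LHX4 in nontransgenics. Matching fractions that change together support agreement between the populations, though not cell by cell.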